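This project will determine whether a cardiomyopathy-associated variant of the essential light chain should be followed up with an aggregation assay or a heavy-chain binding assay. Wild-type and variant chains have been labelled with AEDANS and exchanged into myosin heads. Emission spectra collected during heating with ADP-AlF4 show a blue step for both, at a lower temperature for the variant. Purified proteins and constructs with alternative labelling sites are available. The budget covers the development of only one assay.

The choice depends on what the step reports. Reading it as burial would point toward aggregation, yet a labelled light chain can emit further to the blue after leaving the heavy chain. An earlier step could therefore mean earlier release.

1. We will first record unheated spectra of each labelled chain, free and bound. This is the decisive reference, because their difference predicts the signal from release. The expected shift is only a few nanometres and rests on limited evidence, so each protein needs its own pair. Matching spectra will exclude release as the sole cause.

2. With excitation at 365 nm, we will calculate L = I450/I535, normalize it, and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)] for midpoint T0.5 and width d.

3. Each free chain will be heated alone. An unchanged L will suggest that the step needs the complex.

4. We will compare labels near and far from the interface. Similar transitions will favour wholesale unfolding or release over loss of one contact.

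5. Melts will be repeated with an equal mass of αB-crystallin. If aggregation is delayed but the step stays put, aggregation is an unlikely cause.

6. Aliquots withdrawn during heating will be cooled and spun at 140,000 g for 20 minutes, and the supernatants run on gels. Soluble light chain without heavy chain will support release. Recovering only about half is acceptable, since aggregates may trap the remainder. Pelleting depends on aggregation and cannot time release precisely.

7. Calorimetry and tryptophan fluorescence (I320/I365, reporting on the motor domain) will assign domains. All ramps will run at 1°C/min because denaturation is irreversible. Tryptophan runs will omit αB-crystallin, which contains tryptophan.

If the free chains are bluer and the checks agree, we will infer probable release accompanying regulatory-domain unfolding and develop the binding assay. We will not claim weaker binding from the melts alone, because they cannot order unfolding and release. If the step instead moves with aggregation, we will develop the aggregation assay.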